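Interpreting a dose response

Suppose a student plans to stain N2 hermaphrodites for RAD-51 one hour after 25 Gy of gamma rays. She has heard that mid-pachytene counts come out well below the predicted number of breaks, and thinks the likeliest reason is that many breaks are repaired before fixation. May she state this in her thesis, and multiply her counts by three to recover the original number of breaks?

She may do neither. These nuclei do gain only about 0.7 foci per Gy across 10 to 30 Gy, against 2.3 predicted breaks, but rapid repair remains an unproven explanation. Fewer breaks might form, repair might bypass RAD-51, or foci might escape detection. Tripling the counts would simply assume the break yield she hopes to recover. Since laboratories also disagree on the focus yield, she should measure hers with jointly stained samples given 0, 10 and 30 Gy. She should then choose her dose from that curve, report foci as counted, and offer rapid repair as one possibility.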